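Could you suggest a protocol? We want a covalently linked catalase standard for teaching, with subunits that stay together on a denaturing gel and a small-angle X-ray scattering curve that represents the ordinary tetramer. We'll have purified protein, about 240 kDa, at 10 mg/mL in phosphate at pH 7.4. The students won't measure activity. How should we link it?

You need a chemically altered object to represent an unaltered one. Reagents that tie a structure together can also pull it out of shape or tie it to passing neighbours, leaving a consistent product that never existed beforehand.

Brain histology offers a warning about borrowing recipes. Fixation and acid treatment that human amyloid plaques tolerate can leave mouse plaques looking diffuse, possibly because they are too weakly fixed to survive processing.

Your tempting loan would be the cell biologist's 1% formaldehyde. Cells probably tolerate it because crowding restrains their proteins, but your tetramers move freely. The gel could show successful linkage while the scattering taught students too large a size.

That dose can aggregate purified proteins and disrupt assemblies within 10 minutes, so choose BS³. At 1-10 mM, it leaves curves essentially unchanged for up to an hour. Dissolve it just before use and start at 1 mM, a 24-fold excess over tetramer, for 30 minutes. Quench with 20-50 mM Tris, pH 8. If you must use formaldehyde, allow 0.1% only 10-20 minutes and quench with 500 mM Tris. Keep the mildest condition that gives enough linkage and whose curve overlays that of untreated catalase.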